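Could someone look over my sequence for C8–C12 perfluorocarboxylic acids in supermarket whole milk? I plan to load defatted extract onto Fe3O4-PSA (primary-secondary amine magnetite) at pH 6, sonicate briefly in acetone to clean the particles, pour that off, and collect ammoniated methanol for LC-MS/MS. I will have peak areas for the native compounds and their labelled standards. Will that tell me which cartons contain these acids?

You could report contaminated cartons as non-detects, because your cleaning step elutes the acids. Thirty seconds of sonication in plain acetone releases enough to quantify, with no base. Acetonitrile and methanol release them too, so never discard an organic wash unchecked.

Complete release isn't established. Keep every fraction, including the loading supernatant, until you have run spiked milk and a blank, adding labelled standards only after collection so they cannot mask losses. Compare each fraction with the spike share loaded, and trace large losses first. Then analyse the acetone, plus any other wash or eluate holding much.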